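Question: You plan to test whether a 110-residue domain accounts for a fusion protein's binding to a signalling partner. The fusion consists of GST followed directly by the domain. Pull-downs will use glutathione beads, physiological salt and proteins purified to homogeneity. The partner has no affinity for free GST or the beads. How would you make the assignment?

Model answer: A bridging protein is the usual worry in a pull-down, but these pure components contain none.

The natural test is to delete the whole domain, which means inferring location from a large removal. In a full-length protein inside cells, this can mislead by disabling an adjacent element that really does the work, or by sending the protein to the wrong compartment. Here there are no native flanks and no compartments. All that remains after deletion is ordinary GST, which has no partner-binding activity to lose.

Use the simple deletion. Load beads with equal molar amounts of the fusion or GST alone, add the partner, wash, and compare on a gel. Binding only to the fusion can be credited to the domain.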